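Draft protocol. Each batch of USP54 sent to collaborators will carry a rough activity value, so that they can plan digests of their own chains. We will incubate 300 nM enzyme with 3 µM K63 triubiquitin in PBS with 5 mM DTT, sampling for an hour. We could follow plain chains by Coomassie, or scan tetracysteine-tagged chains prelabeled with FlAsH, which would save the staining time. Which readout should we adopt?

Comments. These options differ in when the detecting chemical is introduced. One is applied to a finished gel, while the other sits beside the working enzyme. Anything present during catalysis may influence it, and a number measured in its company need not carry over to reactions that lack it.

FlAsH is known to impair USP54. Its affinity for thiols may be the reason, since the enzyme has a catalytic cysteine and three zinc sites, but this hasn't been shown. Your batches would look weaker than they are, and collaborators who trusted the value could overdigest their samples. No correction factor is established, and desalting may not help, because the bound dye could be responsible.

Plain chains will give the rough rate you need. Keep FlAsH out of the assay, and revise it as follows.

1. Set the enzyme concentration with unlabeled chains, starting at 300 nM.
2. Fit the fraction of triubiquitin remaining to exp(−k_obs·t), and report an apparent rate with its conditions.
3. If you want fluorescence, build chains with one C-terminal cysteine on the proximal ubiquitin. Label for an hour at room temperature with 1.1 equivalents of TAMRA–maleimide in PBS with 1 mM TCEP.
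4. Quench with 5 mM DTT, then dialyze and purify by size exclusion.
5. Compare these chains with unlabeled ones by Coomassie before making any further change to the enzyme concentration.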